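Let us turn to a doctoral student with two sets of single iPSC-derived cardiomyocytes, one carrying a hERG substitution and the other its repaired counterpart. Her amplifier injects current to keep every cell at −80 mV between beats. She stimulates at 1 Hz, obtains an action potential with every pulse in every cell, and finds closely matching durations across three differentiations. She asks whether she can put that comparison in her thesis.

Recall when matching paced durations can mislead us. In freely beating cells, the membrane creeps upward between beats, and altered hERG closing can make one line take off from a more positive voltage. A stimulus that arrives early probably prevents that difference from developing, and the difference in duration can vanish with it. For those preparations, we examine spontaneous beats as carefully as paced ones.

Now look at her diastolic voltage. It is fixed at −80 mV in both lines. However long she waits, the cells start from the same place, so her stimulus cuts nothing short. Nor has she filtered out long action potentials, because every cell followed at a modest rate.

She should therefore do the ordinary analysis. She takes ten or more consecutive beats after duration stabilises, averages APD90 for each cell, and compares the lines while accounting for differentiation batch. She gives the estimated difference and its confidence interval. Her thesis can say that she detected no difference at 1 Hz from −80 mV, and the interval will show how large an effect remains plausible under those conditions.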